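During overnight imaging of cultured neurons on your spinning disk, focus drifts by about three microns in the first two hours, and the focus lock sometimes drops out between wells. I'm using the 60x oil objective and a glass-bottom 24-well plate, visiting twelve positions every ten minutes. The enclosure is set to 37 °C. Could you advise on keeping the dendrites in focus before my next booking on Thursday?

Drift over the first two hours is most likely the plate, stage and objective still warming up. Please have the enclosure at 37 °C for at least four hours beforehand, ideally overnight, with the objective, plate holder and oil inside. Give your plate 45 to 60 minutes on the stage, firmly clamped, before setting positions and focus offsets, then keep the doors shut. The air reaches temperature long before the metal does.

The dropouts are probably a separate problem, caused by the oil film thinning or trapping bubbles on long moves. Clean the plate bottom, spread a thin film of oil intended for 37 °C under all the wells you'll use, and reduce the stage speed to about a quarter. Use as few wells as possible, adjacent and central, and visit them in a loop so there's no long return move. Twelve positions in ten minutes leaves plenty of time for this.

If the lock always fails at the same well, suspect plate tilt or the objective touching the skirt or holder. Reseat the plate, save a separate Z and offset for every position, stay near well centers, and allow a second or so for settling before the lock engages. Failures that become more frequent over successive cycles point to oil.

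Before Thursday, try to fit in a short test with a spare plate containing medium. Running your route 30 to 50 times without the interval will expose most oil problems, and the lock doesn't need cells. For the real run, take a stack extending about 2 microns either side of the dendrites in 0.5 micron steps, at low laser power, and watch the first three cycles. Check focus again after an hour if you can.

If it still drops out, use a chambered coverglass to shorten the moves. A 40x dry objective is the more dependable alternative if you're measuring branches and don't need fine spine detail.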